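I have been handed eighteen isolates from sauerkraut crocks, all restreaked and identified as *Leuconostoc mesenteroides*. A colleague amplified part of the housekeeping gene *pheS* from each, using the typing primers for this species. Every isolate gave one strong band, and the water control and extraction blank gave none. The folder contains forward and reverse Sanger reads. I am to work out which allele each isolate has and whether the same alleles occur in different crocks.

These colonies came out of a crowded fermentation, so I should consider whether the reads belong to them. That becomes doubtful when screening for a gene that an isolate may lack. With no competing copy in the cells, a minute amount of outside DNA can supply the whole band and a perfect sequence, even after several restreaks. For that kind of claim, I would want roughly one or more copies per genome by qPCR, or the gene in a genome sequence.

But *pheS* is essential, and these primers are meant for this species. Every cell contributes its own template. Foreign copies at a thousandth of that level would amplify alongside it and remain far too scarce to alter the base calls. I can therefore take the dominant sequence as the isolate's own and do ordinary allele typing.

1. I will match each file to its isolate and crock, so that a labeling error does not create a false link.
2. I will trim primers and low-quality ends, then assemble the two reads into a consensus.
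3. I will inspect the chromatograms. Substantial double peaks could mean a mixed culture, which I would purify and sequence again.
4. I will align the consensus sequences, cut them to the same interval and check the reading frame.
5. I will confirm every variable position on both strands and repeat any unclear read.
6. I will give identical sequences the same allele number and tabulate those numbers by crock.

The report will list the alleles and say where each was found. I will note that sharing one allele does not make two isolates the same strain, since they may differ elsewhere. The existing reads are the right data for the question, and I see no reason to add qPCR or further passages.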